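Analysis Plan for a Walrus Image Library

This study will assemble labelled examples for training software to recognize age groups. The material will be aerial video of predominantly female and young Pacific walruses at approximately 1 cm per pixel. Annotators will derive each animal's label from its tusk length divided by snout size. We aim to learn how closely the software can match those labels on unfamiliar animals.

Annotators will inspect many frames per animal and measure the most perpendicular view. One acceptable still is insufficient, because about a third of eight-class labels change on comparable or better frames. Initial labels of 4–15 years also skew young, a tendency the software could learn.

Labels will be merged into 0–2, 3–5 and 6+ years, where frames disagree only about 5% of the time. Because single stills can slightly overfill 3–5 even then, we will flag animals seen only once. Training and evaluation will use the merged, best-view labels.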